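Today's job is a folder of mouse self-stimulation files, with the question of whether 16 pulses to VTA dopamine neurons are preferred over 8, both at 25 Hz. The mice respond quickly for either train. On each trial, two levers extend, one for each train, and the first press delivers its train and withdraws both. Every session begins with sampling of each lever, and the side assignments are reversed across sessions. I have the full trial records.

Anyone's first move would be to calculate the share of choices going to 16 pulses. Is there a reason not to? Trains can look falsely equal when each is offered alone and continuously, because mice press flat out for both. That calls for a pause of roughly 1 s after stimulation, checked locally since findings differ across labs. But these mice make one choice per trial, so pressing speed cannot cap their preference. I will calculate each mouse's proportion across both side assignments and test the group against one half.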